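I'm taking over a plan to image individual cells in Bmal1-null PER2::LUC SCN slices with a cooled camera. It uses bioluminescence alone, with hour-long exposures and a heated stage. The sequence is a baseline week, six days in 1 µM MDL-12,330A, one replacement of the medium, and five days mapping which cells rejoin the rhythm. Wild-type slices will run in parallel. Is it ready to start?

Phototoxicity would be the first objection to weeks of imaging, but there is no excitation light here.

I'm less comfortable that the map presupposes a restart of the whole system. When cells can only cycle collectively, the group may remain idle after an inhibitor is taken away, even as normal tissue gets going. Measuring the members individually won't tell me which of them are capable of cycling while the group is idle.

My mutant slices could therefore give an almost empty map, next to a full one for wild type. I'd be tempted to call the missing cells permanently impaired, when I might simply have stopped filming too soon.

There is a specific reason to expect this. In whole-explant recordings, Bmal1-null SCN treated for days with MDL-12,330A or H-89 mostly stays arrhythmic after one washout and resumes after a second, while wild type comes straight back. The support is thin and the mechanism unknown. I can't say what single cells will do in between, but a camera gives me no reason to expect an easier restart.

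I'll amend the plan first. After the five days, I'll replace the medium again with warm, drug-free medium containing 0.1 mM luciferin, realign the field, and image for at least another week. Wild-type and vehicle slices will get the same handling. I'll make a separate map for each washout, requiring repeated peaks, and label no cell as persistently suppressed until I have both.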